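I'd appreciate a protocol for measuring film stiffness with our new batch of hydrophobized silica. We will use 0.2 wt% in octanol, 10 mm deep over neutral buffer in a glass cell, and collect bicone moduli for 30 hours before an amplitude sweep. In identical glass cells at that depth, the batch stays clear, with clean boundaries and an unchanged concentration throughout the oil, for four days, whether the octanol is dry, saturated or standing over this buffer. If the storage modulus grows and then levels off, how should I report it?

Most people would presaturate the liquids, follow the modulus to a plateau and report that as the film's stiffness, and for your batch that is right.

The reading becomes doubtful when silica settles out of the octanol onto the interface. Hydrophobized grades of either charge ordinarily do, clouding it within a day or two, and the bicone may then be sensing a deposit. But your particles stay dispersed in dry oil, wet oil and oil over buffer, in the same vessel and at the same depth, for much longer than your run. You know that from concentration as well as appearance. There is no reason to shorten the experiment or dry the oil specially.

1. Mix the octanol and buffer, let them equilibrate at the measuring temperature, and separate the clear phases. This prevents them from dissolving into each other during the run.

2. Calibrate the instrument and record a particle-free interface, which gives you a baseline and the smallest torque you can usefully measure.

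3. Disperse the silica at 0.2 wt% in the saturated octanol by your normal procedure.

4. Fill the cell with buffer, place the bicone edge at its surface, and gently add 10 mm of dispersion. Cover the cell and count time from that moment.

5. Use a separate loading to choose a strain within the linear range. Then record storage and loss moduli for 30 hours at that strain, holding frequency and temperature constant and applying the normal correction for bulk drag.

6. Run the amplitude sweep last, since it disrupts the layer, and note where the storage modulus starts to fall.

7. Repeat with fresh interfaces to estimate the scatter.

If the curve levels off above your baseline, report the plateau as the film's storage modulus, together with the time taken to reach it and the limit of the linear range.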